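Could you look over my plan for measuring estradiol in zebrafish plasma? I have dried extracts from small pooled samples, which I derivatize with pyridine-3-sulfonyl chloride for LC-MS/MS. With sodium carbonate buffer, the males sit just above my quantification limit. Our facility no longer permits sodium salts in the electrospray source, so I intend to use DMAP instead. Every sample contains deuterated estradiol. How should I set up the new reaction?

Use quinuclidine in acetonitrile, which should give as much product as carbonate. With your reagent, expect DMAP to give less than half, more than doubling your quantification limit and probably putting the males below it. Deuterated estradiol corrects the concentration but cannot restore signal. DMAP does work with the activated aryl fluoride MPDNP-F, but each reagent needs its own choice of base.

1. Add the sulfonyl chloride and quinuclidine free base in acetonitrile to dried, spiked extracts. Supply enough base to neutralize the released HCl, plus another equivalent if your reagent is a hydrochloride.
2. Start at 60 °C for 15 minutes. These are dansylation conditions, so vary base concentration and time in replicates until the signal plateaus.
3. Derivatize equal amounts of estradiol in carbonate, and desalt both sets identically. The evidence for quinuclidine is limited, so this check matters.
4. Calculate 100 × (quinuclidine product area)/(carbonate product area) from absolute areas, aiming for about 100%.
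5. Divert early-eluting base to waste, and establish the quantification limit in plasma before using your samples.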